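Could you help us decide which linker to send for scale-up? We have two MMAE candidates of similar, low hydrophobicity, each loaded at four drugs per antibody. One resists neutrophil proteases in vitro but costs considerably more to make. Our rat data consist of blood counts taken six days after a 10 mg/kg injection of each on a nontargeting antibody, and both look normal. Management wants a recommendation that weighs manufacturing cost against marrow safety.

Most people would call safety a tie and choose the cheaper linker. However, your counts cover only acute injury, which seems largely to reflect hydrophobicity and nonspecific uptake. The benefit of resisting proteases may emerge only over several doses, so postpone the order for a month of dosing.

1. Confirm that the conjugates have comparable nonspecific plasma binding and antibody exposure.
2. Assign six rats each to vehicle and the two conjugates. Inject 10 mg/kg intravenously on days 1, 8, 15 and 22.
3. Measure neutrophils and reticulocytes before the second and fourth injections and on day 29.
4. Score myeloid and erythroid cellularity in sternum and femur on day 29.

Base the purchase on days 22 to 29. If the cheaper linker then shows lower counts and emptier marrow, you have a safety reason to pay more. If they remain alike, cost can reasonably carry more weight. To save money, omit interim necropsies and preserve every dose. This schedule has limited support, so present your recommendation as provisional and specific to rat marrow toxicity that is independent of the target.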